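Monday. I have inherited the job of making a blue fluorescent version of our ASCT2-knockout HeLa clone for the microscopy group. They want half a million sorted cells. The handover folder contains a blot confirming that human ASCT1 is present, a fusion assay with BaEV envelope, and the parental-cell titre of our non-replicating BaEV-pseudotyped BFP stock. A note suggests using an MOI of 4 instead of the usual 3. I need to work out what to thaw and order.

What does that titre actually count? Parental cells have ASCT2, so it mostly counts entry by a route my clone has lost. Human ASCT1 is a listed receptor, but alone it can mean an effective titre at least a thousand times lower. Going from 3 to 4 does almost nothing about that. The blot only shows that the protein is there, and fusion can be strong while vector entry is negligible.

My first move is to ask whether they just want blue cells. If so, I will order a VSV-G version, or use a tracking dye if the co-culture is brief.

If they need BaEV, I need a measurement on this very clone. The rough size of the penalty comes from sparse HEK293T evidence, and HeLa may differ. I will set up several doses with parental cells in parallel, plus a derivative lacking both transporters for background. Every well gets the same handling, since spinoculation can lift background from around 0.01% to 0.1% while helping entry only a few times over. I will keep acquiring until I have about 100 positives from my clone.

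Then I subtract background to get the fraction f and compute the relative efficiency, r = −ln(1 − f)/MOI. I can estimate intermediate doses from f = 1 − exp(−r × MOI), but I will not extrapolate past my highest one.

The number to sort is the yield divided by (f × recovery). If f turns out to be 0.0025 and I lose half in sorting, that is 500,000/(0.0025 × 0.5), or 400 million cells. I would check that against both sorter hours and vector supply.

Should either fall short, I will change the label or grow up a small sorted batch. I would then recheck both transporters, because rare positives could be oddities, such as contaminating cells that still have ASCT2.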